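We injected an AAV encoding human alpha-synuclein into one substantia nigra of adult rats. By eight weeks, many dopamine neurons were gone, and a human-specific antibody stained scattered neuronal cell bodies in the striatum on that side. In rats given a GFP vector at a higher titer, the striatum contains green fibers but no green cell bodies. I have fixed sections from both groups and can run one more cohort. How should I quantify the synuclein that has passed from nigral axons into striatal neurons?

Most people would count the stained striatal cells and cite the GFP rats as proof that the vector stayed put. But those rats test only intact axons. Particles may travel to terminals, escape as the terminals die, and transduce striatal neurons, which then make human synuclein themselves. This is a leading explanation for your cells and could account for all of them. The GFP result gives no reason to prefer protein transfer, whatever the titer, because GFP too can appear downstream once a pathway degenerates.

1. Establish a toxic and a subtoxic dose. Calculate nigral survival as 100 × injected-side neuron count ÷ opposite-side count. Assess terminals with a pathway-specific marker such as the dopamine transporter, since sprouting can hide losses in general synaptic stains.

2. Run four groups: subtoxic synuclein, toxic synuclein, GFP alone, and GFP mixed with toxic synuclein. The mixture matters most, because it puts the reporter vector in dying axons. Match capsid, promoter and survival time, and give both GFP groups equal total particles.

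3. Score striatal cell bodies for both proteins. If GFP appears there only with degeneration, treat the spread as nonspecific and suspect released vector. If synuclein appears alone despite degeneration and sensitive GFP staining, protein transfer gains support.

4. Perform in situ hybridization for transgene RNA, and assay vector genomes in isolated striatal neurons. Avoid tissue punches, which include nigral axons. Protein without either nucleic acid supports transfer.

5. If you later add a treatment, report survival beside the counts, since protecting axons could itself reduce labeling.

The evidence for vector release is indirect, and downstream GFP could also be leaked protein, so do not skip step 4. For now, write that striatal neurons contained human synuclein after nigrostriatal degeneration, and that your data cannot distinguish protein transfer from vector transfer.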